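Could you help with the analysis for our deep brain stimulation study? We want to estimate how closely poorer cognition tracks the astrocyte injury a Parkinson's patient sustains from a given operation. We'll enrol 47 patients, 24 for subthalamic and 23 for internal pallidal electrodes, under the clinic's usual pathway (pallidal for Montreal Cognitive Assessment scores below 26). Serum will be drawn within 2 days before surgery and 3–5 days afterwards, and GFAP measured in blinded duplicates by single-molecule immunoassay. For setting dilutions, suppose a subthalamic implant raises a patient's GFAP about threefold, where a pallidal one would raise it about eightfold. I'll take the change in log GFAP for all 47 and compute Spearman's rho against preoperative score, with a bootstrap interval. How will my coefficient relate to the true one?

I first ask what a pooled Spearman correlation was built for: one population, in which nothing else sorts people on both variables. To describe a given operation, it needs the operation to be fixed or unrelated to cognition. These patients lack that property, because everyone scoring below 26 receives the implant that raises GFAP more.

Is that enough to matter? Eightfold versus threefold is a gap of about 1.0 in natural log units. Suppose cognition has no bearing on injury within either operation. With a within-group standard deviation of 0.5–0.7, my rough guess, I would still expect rho near −0.5 to −0.6, approaching −0.75 if the groups' GFAP changes separated completely. Taking logs leaves that gap intact, and the bootstrap simply puts an interval around the confounded value.

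So I expect your coefficient to be substantially more negative than the true one, probably with an interval excluding zero even if no relationship exists. I would estimate the correlation within each target, or use a partial rank correlation controlling for target, bootstrapping within groups. Those estimates will be imprecise and cover only each group's narrow score range. Comparing impaired with unimpaired patients directly requires some of each to receive the same operation.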